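When mapping the lysines needed for a protein's degradation, it is common to mutate each domain's lysines to arginine as a block and subdivide only the blocks that stabilize the protein. Excluding a domain this way is unsafe. In plant reporter imaging, a block mutant can be depleted like wild type even though one of its substitutions, made alone, makes the protein persist.

Keep the candidates from a negative block and test them in smaller groups.

1. Rank the lysines by ubiquitination evidence, such as existing proteomics, even from another tissue.
2. Mutate a small set of the best candidates to arginine, which keeps the positive charge but cannot accept ubiquitin. About six sites is a workable start.
3. Split a stabilizing set into two constructs, one mutated at the suspected site alone and one at the remaining sites.
4. Express each alongside wild type in the same system, and score depletion blind in several independent lines. Sequence unexpected negatives.
5. For persistent mutants of a chromatin protein, compare localization and photobleaching recovery with wild type to test for tighter binding.

This approach can reveal persistence in most lines where the block shows none. It identifies a lysine needed for normal removal, but does not prove that ubiquitin attaches there.

Why a block masks a site is unknown. The accumulated substitutions may destabilize the protein. Alternatively, the block may be expressed too weakly for persistence to be visible, or it may open another removal route. Testing single sites works under any of these explanations.

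To check a negative block in your own system, image it alongside wild type and its best single-site mutant at the stage when wild type is depleted. If the single mutant persists, pursue that site; otherwise, try other sites or small combinations.

Masking occurs with a large block in the folded domain of histone H1.1-RFP in Arabidopsis female spore mother cells. Adding a few tail substitutions to the stabilizing mutation leaves persistence intact, so multi-site mutants can still give informative positives. Intermediate folded-domain blocks, all-lysine mutants, other proteins, other cell types and biochemical half-life assays are untested, so assume that masking is possible there without being certain.

By default, treat a negative block as unresolved, and test its best-supported lysines singly or in small sets.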